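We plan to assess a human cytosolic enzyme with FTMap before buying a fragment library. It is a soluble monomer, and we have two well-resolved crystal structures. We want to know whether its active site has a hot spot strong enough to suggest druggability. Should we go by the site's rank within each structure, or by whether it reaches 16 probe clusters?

A universal pass mark is worth questioning, since it can fail real cases unlike those on which it was built. That happens with GPCR allosteric pockets, even intrahelical and intracellular ones, where potent ligands bind at only 7 to 13 clusters. There one shortlists by top-three rank, considers adjacent hot spots together and adds FTSite predictions.

The problem needs a mismatch between the target and the standard, however, and your soluble enzyme is just the kind of protein for which this standard was established. Rank would also tell you less, because even a poor target has a best hot spot.

Remove ligands and waters, map both structures, and use 16 clusters in the usual way as your criterion for a druggable hot spot.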